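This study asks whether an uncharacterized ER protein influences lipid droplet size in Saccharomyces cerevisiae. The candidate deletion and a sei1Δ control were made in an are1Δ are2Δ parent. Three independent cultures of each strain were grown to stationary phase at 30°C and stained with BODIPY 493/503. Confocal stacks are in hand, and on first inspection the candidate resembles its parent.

We will analyze the existing images. Growth temperature would be a concern in yeast that store only steryl esters, such as dga1Δ lro1Δ. Their droplets are so sparse and small at 30°C that defects can go unseen, and they need 24 hours at 37°C. Our parent instead lacks the two sterol acyltransferases and stores triacylglycerol. In such cells seipin defects are already strong at 30°C, and warming does not enlarge the droplets.

Stacks will be projected and thresholded, and touching droplets will be split by watershed. Objects with circularity of 0.8–1.0 will be sized by the major axis of a fitted ellipse, and rejected objects will be reviewed for clusters. For each genotype we will size about 1,500 droplets and count droplets in at least 100 cells, including those with none.

We will compare full distributions and check agreement among cultures. If sei1Δ is plainly abnormal and the candidate matches the parent, we will report no detectable effect on triacylglycerol droplets under these conditions.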